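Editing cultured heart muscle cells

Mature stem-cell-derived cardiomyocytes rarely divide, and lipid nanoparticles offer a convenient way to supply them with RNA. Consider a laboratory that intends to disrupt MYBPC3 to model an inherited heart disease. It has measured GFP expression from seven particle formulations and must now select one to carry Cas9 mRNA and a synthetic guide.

The customary choice is the strongest GFP performer, but this treats delivery as independent of cargo. Editing needs a much longer message and a small guide to act together, and formulations can change places when asked to carry them. In neurons, a severalfold brighter particle can yield under half the editing. That evidence is limited, so the order in cardiomyocytes should be regarded as unknown until tested.

Carry all tolerated formulations that deliver into an editing comparison. Combine Cas9 mRNA with an equal mass of one chemically modified guide, beginning at 125 ng total RNA per 20,000 cells in 100 µL. Include a lower dose to reveal differences masked by saturation, and use three or more wells per condition. After about two weeks, sequence the locus and compare the ratio of mean indel fractions at each dose, together with survival.

Verify the leader using newly made particles and another differentiation. Where the gap lies within batch variation, prefer the gentler or cheaper product. Any later change of cargo calls for another comparison.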